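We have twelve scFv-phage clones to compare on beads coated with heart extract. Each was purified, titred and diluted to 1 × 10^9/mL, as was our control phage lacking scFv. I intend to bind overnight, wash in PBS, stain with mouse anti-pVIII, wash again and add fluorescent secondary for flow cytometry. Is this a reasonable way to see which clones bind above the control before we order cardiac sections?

Yes, go ahead with the washes as written. Washing before the primary becomes a concern when supernatants contain unknown, widely differing amounts of phage. High producers then leave more nonspecifically stuck particles and can resemble binders, and adding anti-pVIII before any wash can help level the background. Your clones and control all enter at the same concentration, so differences in culture yield cannot create that confusion.

Give every well the same quantity of beads and the same volume of phage, and run replicates. After overnight binding at 4°C, wash and incubate with anti-pVIII at 1 µg/mL for an hour at room temperature. Wash again, stain with secondary at about 4 µg/mL, and collect 10,000 events. Include beads given both antibodies but no phage to show what the detection reagents contribute.

Divide each clone's geometric mean fluorescence by that of the matched control, and pursue those consistently above it. Avoid reading the order as an affinity ranking, since antigen abundance and scFv display also affect brightness. The cardiac sections will show which clones recognise their targets in tissue.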